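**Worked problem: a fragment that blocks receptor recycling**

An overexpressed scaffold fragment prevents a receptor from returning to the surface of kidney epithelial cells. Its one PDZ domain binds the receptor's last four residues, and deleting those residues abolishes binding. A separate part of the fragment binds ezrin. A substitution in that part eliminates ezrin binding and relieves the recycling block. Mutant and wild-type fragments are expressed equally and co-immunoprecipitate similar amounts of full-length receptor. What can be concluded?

A hasty answer might reject the receptor pull-down as inadequate, and so discard a sound control. That objection belongs to inhibitors that grip their target in two or more places. In those cases, one grip can hold the complex together after a mutation has destroyed another, and each must be tested separately.

Here a single PDZ domain recognizes a single terminal motif, and nothing binds once the motif is removed. No second attachment is available to carry the receptor onto the beads. Recovery of full-length receptor therefore shows that the one contact survives.

Read the experiment in the ordinary way. First, check the inputs, which show that the mutant is present at the wild-type level. Next, compare receptor recovery, which is preserved. Finally, compare ezrin binding and inhibition, which disappear together. Conclude that the results support a requirement for ezrin binding in the recycling block. No further receptor deletions are needed. Describe receptor binding as retained, since a qualitative pull-down cannot establish that its affinity is unchanged.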